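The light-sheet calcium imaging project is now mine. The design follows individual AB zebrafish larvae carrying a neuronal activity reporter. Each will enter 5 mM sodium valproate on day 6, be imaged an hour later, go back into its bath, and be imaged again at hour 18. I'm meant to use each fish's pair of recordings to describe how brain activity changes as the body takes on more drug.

I need to establish which session actually has more drug. In AB larvae of this age in 5 mM valproate, the whole-body level is a few percent of the bath at one hour and about a third of that by eighteen. If our reporter fish behave likewise, calling session two the higher exposure would turn my relationship backwards.

Findings vary from lab to lab, so I'll check with siblings. For each soak I'll collect three pools of six at the same age, wash them identically, and quantify valproate by liquid chromatography–tandem mass spectrometry, calibrated in larval extract. That gives whole-body levels, which I mustn't label as brain levels. Untreated fish will go through both imaging sessions too.

Reading this over, my benchmate asks, "Does anyone know why it would drop while they're still sitting in it?"

The cause is unsettled. The larvae might metabolize it, or toxicity or shifting bath pH might reduce uptake or retention. I'll log pH and health, and order the sessions by measured level.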